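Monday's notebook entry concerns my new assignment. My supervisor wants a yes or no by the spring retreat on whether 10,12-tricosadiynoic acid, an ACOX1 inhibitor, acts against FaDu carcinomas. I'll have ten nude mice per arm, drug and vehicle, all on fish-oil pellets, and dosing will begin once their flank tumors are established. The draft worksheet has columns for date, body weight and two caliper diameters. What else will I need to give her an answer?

I'll need a column for cancer cells. With this drug, diet and tumor in nude mice, sections show fewer non-necrotic cancer cells even though calipers pick up no difference. My worksheet as drafted would steer me toward "no."

So I'll harvest both arms after equal dosing, fix in 4% paraformaldehyde and order 5 µm paraffin sections. Staining means dewaxing, blocking endogenous peroxidase and heating in 10 mM citrate at pH 6.0. Then come pan-keratin antibody for the cancer cells (Dako M3515, 1:50), a peroxidase-linked secondary, fluorescent tyramide and Hoechst 33342 (1:1000) for nuclei. I'll scan entire sections at 20× and have QuPath count the keratin-positive cells outside necrosis.

Could I fool myself? These tumors rip easily on fish oil, and rips or my own hopes might inflate a difference. A labmate will code the slides, and I'll note tears by arm and recut if they line up with the effect. I'll confirm any remaining difference at several depths. My retreat slide will show cell counts and size side by side.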